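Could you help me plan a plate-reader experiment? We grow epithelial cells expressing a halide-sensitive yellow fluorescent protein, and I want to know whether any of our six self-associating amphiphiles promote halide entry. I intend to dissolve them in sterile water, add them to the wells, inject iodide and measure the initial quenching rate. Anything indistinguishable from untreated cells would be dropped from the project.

Make DMSO your starting solvent, and give any compound that fails from water a second test from DMSO. In POPC vesicles monitored by chloride electrode, some urea-carboxylate amphiphiles transport from DMSO stocks but are described as ineffective from plain water. Whether that carries over to cells is something to test, particularly as solvent results vary from lab to lab.

First, prepare 5 mM DMSO stocks and run a dose series within your cells' solvent tolerance. A 10 µM dose brings 0.2% DMSO. Subtract the quenching rate of wells given the same amount of solvent, since untreated cells cannot control for it. Check membrane integrity too, so that damage isn't counted as transport.

Next, take one compound at a clearly active dose and compare 5 mM stocks in DMSO, water and 95:5 water/ethanol. Look for undissolved material, then run triplicate wells from one plating, each solvent with its own vehicle control.

Put stock solvent and concentration in your methods. Adopt an aqueous stock if it is at least as effective, and otherwise make your decisions on all six from the DMSO plates.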